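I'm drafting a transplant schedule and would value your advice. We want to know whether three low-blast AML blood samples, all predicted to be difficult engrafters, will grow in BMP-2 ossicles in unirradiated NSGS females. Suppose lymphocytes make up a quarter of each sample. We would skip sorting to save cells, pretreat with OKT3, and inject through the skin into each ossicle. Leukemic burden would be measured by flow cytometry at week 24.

What stands out is that OKT3 would be your only defense against all those lymphocytes, and you are injecting locally. In NSGS mice, that pairing lets human T cells multiply from roughly half of hard-to-engraft AML samples. The resulting graft-versus-host disease can force a cull well ahead of your endpoint. Why the antibody falls short at the site is still an open question, but giving the cells intravenously prevents the problem.

Prepare scaffolds with 2.5 µg BMP-2 each and wait six weeks. On transplant day, expose each million leukocytes to 1 µg OKT3 for 15–30 minutes, then deliver 0.8 million, unwashed, into a tail vein. At the end, process implants apart from femurs and gate T cells apart from myeloid cells.

Because results aren't uniform across labs, divide your most T-cell-rich preparation between vein and ossicle, with four mice for each. Bleed for CD3 every three weeks and compare leukemia in the implants at harvest. A clean result would speak only for that donor, so schedule the other two for the intravenous route.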